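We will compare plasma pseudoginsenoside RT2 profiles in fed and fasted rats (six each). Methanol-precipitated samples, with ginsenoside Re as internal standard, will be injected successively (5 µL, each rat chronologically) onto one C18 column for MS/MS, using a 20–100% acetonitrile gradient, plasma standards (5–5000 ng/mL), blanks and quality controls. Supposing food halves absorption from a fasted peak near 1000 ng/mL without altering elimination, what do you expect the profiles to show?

Let's follow RT2 from the gut. Food halves the amount entering the blood, and unchanged elimination removes the same fraction per hour. In the tube, some RT2 may stay with the precipitated protein, but plasma standards suffer the same loss. Feeding could add lipids that suppress ionisation, although mimicking or hiding a twofold change would take a large effect escaping both dilution and correction by Re, which is unlikely.

Next, some RT2 could linger in the injector or column and join the following sample. At a rough 0.1% carryover, a 1000 ng/mL peak contributes 1 ng/mL to a neighbour that itself contains hundreds. Chronological injection keeps the low tail samples behind other low samples, and reaching 100% acetonitrile should clear this glycoside from the column. We would need carryover of many percent to distort the comparison. The most exposed injection follows the 5000 ng/mL standard, and a blank placed there checks it.

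So we expect a fed peak near 500 ng/mL, about half the area under the curve, and parallel terminal slopes on a log plot, giving the same half-life. Fed concentrations will fall below 5 ng/mL about one half-life earlier. If food also slows absorption, their peak will be later and somewhat lower.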